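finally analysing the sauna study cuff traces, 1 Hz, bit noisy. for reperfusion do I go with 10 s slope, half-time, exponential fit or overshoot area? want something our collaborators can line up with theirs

Go with the 10 s slope as your primary measure. Assuming these are NIRS saturation traces, it's widely reported and the easiest to line up between labs using the same device. Fit a straight line to the unsmoothed points over the first 10 s after cuff release and report it in percentage points per second. At 1 Hz, regression copes with modest noise, but mistiming release by a second or two matters, so check your markers.

Add overshoot area as a secondary measure, taken above baseline over a fixed window such as three minutes. It tolerates noise but is sensitive to baseline, so average the last minute or two before inflation. Check that the peak isn't clipped. Half-time is better if your collaborators use a different device, since it depends less on signal scaling. I'd skip the exponential, which fits overshooting traces poorly.

Also report baseline, desaturation rate and nadir. Heating can raise oxygen consumption and deepen desaturation, which steepens reperfusion without any improvement in vascular function, so check whether a sauna effect survives adjusting for nadir.

Before running the lot, agree on the signal and window with your collaborators, confirm that device, site and occlusion length match, and have both labs analyse the same three traces. Slopes can differ twofold or more between instruments despite similar baselines, so if yours differ, compare sauna effects within each lab and record a few occlusions with both devices before pooling.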